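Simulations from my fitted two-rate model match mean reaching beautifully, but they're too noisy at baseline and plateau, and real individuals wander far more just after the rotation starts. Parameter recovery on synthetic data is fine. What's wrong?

Most likely your model assumes constant noise, while planning noise appears to grow with the fast state. The fit compromises on one variance, too high for stable periods and too low early on, inflating execution noise. Recovery misses this because the synthetic data share the assumption.

Refit with fast planning variance s² + κ²x_f², where x_f is the fast state, κ is fitted and both states share s². Scaling with recent squared error is also plausible, so compare AIC and check individual residuals around the noise-free curve:

- Lag-one autocovariance (21-trial windows) rising after onset supports planning noise. A fall suggests error-dependent execution noise, which provokes opposite corrections.
- Jumps with longer reaction times suggest exploration.
- Smooth, persistent departures can reflect differing learning rates. Fit and simulate each person's own parameters.
- Occasional wild reaches call for heavy-tailed output noise.

A quick test is to give the first 20 to 30 rotation trials their own planning variance and see whether simulated baseline and plateau SDs fall into line. If abrupt steps remain unexplained, add an explicit aiming process.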